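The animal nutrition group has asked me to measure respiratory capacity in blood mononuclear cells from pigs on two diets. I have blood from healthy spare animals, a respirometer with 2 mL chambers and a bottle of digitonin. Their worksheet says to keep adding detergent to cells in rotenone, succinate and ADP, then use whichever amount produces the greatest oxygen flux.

I distrust that last instruction. In the equivalent human cells, the curve is biphasic and its summit is an overdose. Excess digitonin cuts uncoupled respiration (E) first and ADP-driven respiration (P) later, whereas a shortage leaves P artificially small.

So I need complete assays, each with one dose. I'll begin with 2 to 6 µg per million cells, at 5 million cells/mL, matching the study's handling delay. Digitonin goes in alongside pyruvate and malate for 15 minutes. ADP, glutamate and succinate then give P, and small FCCP steps give E. I'll skip oligomycin and correct both readings for what survives rotenone plus antimycin A. I am looking for the dose at which E and P agree while neither has dropped.

However, the support for this is thin and comes from human cells. Pig cells might really be limited by phosphorylation. If P levels off across neighboring doses while E stays high and above it, I'll accept the gap. Adding detergent until the numbers match would only suppress E.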